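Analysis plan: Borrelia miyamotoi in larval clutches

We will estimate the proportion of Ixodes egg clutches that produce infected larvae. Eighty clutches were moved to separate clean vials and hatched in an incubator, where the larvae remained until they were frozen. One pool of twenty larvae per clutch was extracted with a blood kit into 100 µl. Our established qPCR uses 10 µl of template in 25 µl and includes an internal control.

Template volume will remain at 10 µl. A reduction to about 2 µl, validated by counting spike failures per target in dozens of extracts, is warranted for ticks removed from hosts. Those can produce complete false negatives even when flat. Our larvae went from egg to freezer without attaching to anything, so that concern does not apply, and a smaller volume would needlessly reduce detection of low copy numbers.

Each pool will be tested in duplicate, with extraction blanks, no-template wells and a positive control on every plate. Laboratories report differing experiences with tick extracts, so the analyst will confirm that the internal control amplified, as in any run. Invalid wells and discordant duplicates will be repeated.

A clutch will count as positive when its pool amplifies reproducibly and the controls pass. Valid negatives will be accepted without further testing. We will report positive clutches divided by clutches with valid results, with a 95% Wilson interval. This estimate describes clutches and will not be presented as the infection rate among individual larvae.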